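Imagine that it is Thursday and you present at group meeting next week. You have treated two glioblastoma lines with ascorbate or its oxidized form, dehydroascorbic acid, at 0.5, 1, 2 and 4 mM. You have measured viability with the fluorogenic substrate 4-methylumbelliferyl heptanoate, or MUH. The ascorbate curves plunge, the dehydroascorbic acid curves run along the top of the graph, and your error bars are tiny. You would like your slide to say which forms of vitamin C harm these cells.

Get a second readout on the wells where nothing seemed to happen. Your instinct will be to confirm the plunge, but ascorbate's toxicity shows up by fluorescence, protein staining and counting alike. With dehydroascorbic acid, or DHA, a well can be short of up to half its cell protein and still glow almost like the control.

How can that be? MUH tells you the summed esterase activity in the well. If fewer cells each had more activity, the sum could stay put. That explanation is untested, but it shows why your tiny error bars are no defense. You can measure a misleading quantity very precisely.

So set up one plate for 24 hours and another for 48, at a density that keeps your controls in the linear range of both readouts. Include parallel wells to photograph and count from before dosing.

Wash with PBS, add MUH at 100 µg/mL in medium free of serum and phenol red, and allow up to an hour at 37 °C. Excite at 355 nm and read at 460. Now keep that plate! Wash it straight away, twice, with cold PBS. Fix with 10% trichloroacetic acid for 30 minutes at 4 °C, give it four water rinses, and dry it.

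Next comes the protein stain, sulforhodamine B, at 0.4% in 1% acetic acid for 10 to 30 minutes. Rinse with 1% acetic acid, dry, dissolve in 10 mM Tris base, and take absorbance at 520 nm minus 620. For each assay, divide treated minus blank by untreated minus blank, and multiply by 100.

Show both curves on your slide. If protein and counts fall, say that DHA is active, though weaker than ascorbate. Save the word "kills" until you have a dead-cell stain. And because the evidence for this gap is slim, check each of your lines separately.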